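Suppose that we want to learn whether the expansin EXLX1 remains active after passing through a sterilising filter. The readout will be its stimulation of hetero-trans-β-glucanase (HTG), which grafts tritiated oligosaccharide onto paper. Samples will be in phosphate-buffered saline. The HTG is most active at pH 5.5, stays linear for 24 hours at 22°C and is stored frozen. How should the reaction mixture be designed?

The measurement is indirect, and the available specifications describe only the reporting enzyme. Conditions that favour a reporter do not necessarily make it responsive to a partner. Copying HTG's optimum here would make active filtrate resemble buffer, and the filter could be wrongly blamed.

For unknown reasons, EXLX1's stimulation is insignificant at pH 5.5, moderate at 6–6.8 and strongest at 4.5. Begin at 4.5, and verify that unfiltered expansin gives its largest reproducible, blank-corrected ratio to buffer there, compared with 5.5, 6 and 6.8.

Wet 20 mg of alkali-washed paper with 20 µl of sample, nominally holding 400–800 ng of expansin. Add 10 µl containing HTG, label, 0.45 M succinate and 0.1% bovine serum albumin, which guards against nonspecific protein effects. Adjust the succinate beforehand so that the complete mixture reaches the chosen pH, and read the filtrate against an unfiltered dose curve.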